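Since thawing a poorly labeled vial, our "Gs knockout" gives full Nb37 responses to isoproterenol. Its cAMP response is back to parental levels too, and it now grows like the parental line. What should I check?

Check the cells' identity first, because that vial was almost certainly parental, or a mixture that parental cells have overtaken. Recovery of Nb37 recruitment, cAMP and growth together is very hard to blame on an assay fault.

1. Quarantine the culture, save a pellet, and thaw the earliest clearly labeled knockout vial using separate medium.
2. PCR across the GNAS edit and sequence it, alongside parental and trusted knockout DNA. Wild-type sequence alone means a swap or complete takeover, while wild-type plus the known edits suggests a mixture. STR profiling generally won't distinguish a knockout from its parent.
3. Blot for Gαs in the same three samples. If the edits are intact but protein is back, you may have thawed a rescue line, so check its antibiotic resistance or PCR for the transgene. Also make sure your transfection mix contains no Gαs plasmid.
4. Confirm that the fresh knockout lacks an isoproterenol cAMP response. Include forskolin, although its response can be smaller without Gαs.

If the fresh vial passes, discard the suspect culture, test for mycoplasma and freeze a labeled bank. If no good stock remains, request the line again, which is usually quicker than recloning. Set aside the knockout data collected since this thaw, and check other vials from that freeze before anyone uses them.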